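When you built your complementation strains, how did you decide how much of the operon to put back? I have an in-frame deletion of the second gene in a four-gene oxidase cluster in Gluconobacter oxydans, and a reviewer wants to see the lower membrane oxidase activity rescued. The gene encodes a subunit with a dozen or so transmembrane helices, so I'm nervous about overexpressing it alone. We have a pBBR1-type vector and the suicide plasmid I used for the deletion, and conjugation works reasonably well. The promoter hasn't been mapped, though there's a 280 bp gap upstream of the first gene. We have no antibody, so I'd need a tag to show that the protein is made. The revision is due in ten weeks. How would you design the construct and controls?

I haven't built strains myself, but for an in-frame deletion I'd put back only the missing gene, which also tests for polarity. Clone it with its own ribosome binding site behind the whole 280 bp gap in your pBBR1 vector, facing away from the lac promoter. That gap probably contains the promoter, and modest copy number limits the overexpression risk.

Start restoring the chromosomal gene with your suicide plasmid at the same time, including a silent marker to distinguish it from wild type. That's your fallback if plasmid expression is weak or toxic. I'd only try the whole operon if rescue is partial.

Make untagged and C-terminally FLAG-tagged versions, so the rescue doesn't depend on a harmless tag. Compare both with wild type and mutant carrying empty vector, using three independent transconjugants each, with matched antibiotic, aeration and harvest phase. Report oxidase activity per milligram of membrane protein. If only the chromosomal repair works, check downstream transcripts in the deletion by RT-qPCR.

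For the blot, use untagged membranes as the negative control and warm samples in SDS buffer at 37°C for 30 minutes, because boiling aggregates such hydrophobic proteins. The band may run below its predicted size.

Allow three weeks for cloning, two for conjugation and verification, and two for assays, leaving three spare.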